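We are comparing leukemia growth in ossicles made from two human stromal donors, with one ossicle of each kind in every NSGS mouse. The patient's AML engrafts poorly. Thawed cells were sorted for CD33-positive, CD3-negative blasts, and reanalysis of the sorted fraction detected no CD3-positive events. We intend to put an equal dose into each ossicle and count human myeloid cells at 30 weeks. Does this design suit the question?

Most people would inject each ossicle directly, and here that is right. The human cells recovered descend from injected blasts and any accompanying T cells. In unsorted samples given only OKT3, locally delivered T cells can survive, outgrow weak AML and cause graft-versus-host disease, which favors intravenous delivery. That outcome requires T cells in the inoculum, and your sort removed them. Therefore, inject the equal doses and analyze each ossicle separately. Experience is limited and varies among laboratories, so confirm that CD3-positive cells stay absent in routine monthly bleeds.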